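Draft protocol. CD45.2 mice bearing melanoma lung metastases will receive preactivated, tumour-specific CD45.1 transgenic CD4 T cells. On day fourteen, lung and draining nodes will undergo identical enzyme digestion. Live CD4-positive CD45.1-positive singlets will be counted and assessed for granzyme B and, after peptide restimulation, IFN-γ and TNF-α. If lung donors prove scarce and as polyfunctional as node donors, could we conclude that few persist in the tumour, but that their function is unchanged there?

Comments. Reviewers usually worry that unequal enzyme exposure skews staining between tissues, but both receive the same digestion here.

The weak point is that membership depends on a trait of typical members. Exceptions are thrown out before inspection, and whatever remains seems to confirm the definition. Legionella testing suffers in this way: some true isolates unaccountably fail both standard confirmation tests, so water contamination is undercounted.

Here the trait is CD4. In this model a large donor population can lack it within a week, particularly in lung. These cells show more granzyme and killing, with less cytokine co-production. Excluding them lowers donor counts and apparent cytotoxicity and raises the polyfunctional percentage. The gate could thus create both the scarcity and the resemblance to node cells, so neither conclusion would follow. Please revise as follows.

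1. Record purity and CD4 expression before transfer.
2. Identify donors among live singlets by CD45.1 alone, against tumour-bearing controls given no cells.
3. Split donors by CD4, measuring proportions without restimulation, which can itself lower CD4.
4. Confirm that the negative subset expresses TCRβ and lacks CD8 and other lineage markers.
5. Compare tissues on counts, granzymes and cytokines for total donors and for each subset.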